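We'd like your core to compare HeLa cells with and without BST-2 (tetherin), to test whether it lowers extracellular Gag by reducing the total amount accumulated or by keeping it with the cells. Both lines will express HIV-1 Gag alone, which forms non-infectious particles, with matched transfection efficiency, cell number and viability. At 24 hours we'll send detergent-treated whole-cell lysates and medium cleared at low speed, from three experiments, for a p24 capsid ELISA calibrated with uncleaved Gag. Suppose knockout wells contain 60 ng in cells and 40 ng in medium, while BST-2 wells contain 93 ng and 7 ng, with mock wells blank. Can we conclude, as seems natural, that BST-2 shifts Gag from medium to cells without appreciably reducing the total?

The ELISA registers accessible capsid epitopes, and the stated amounts sum to 100 ng in each line. The medium loses 33 ng and the cells gain 33 ng, so the question is whether that balance could be an artefact.

Antibodies can respond differently to mature p24 and its precursor. Here there is no viral protease, so both compartments contain uncleaved Gag, matching the calibrator. Blank mock wells exclude cellular background, while matched transfection, cell number and viability remove unequal input and cell death as explanations. Gag alone cannot spread, so reinfection adds nothing.

Some Gag could be present without registering. Detergent opens the particle envelope, but an immature lattice might still conceal epitopes. However, tethered and released particles contain the same lattice, so their signal should be discounted similarly after detergent treatment. If only half were detected, the true transfer would be 66 ng out of the medium and 66 ng into the cells, and the totals would still agree. Concealing a substantial loss would require retained particles to read much more efficiently than released ones, which tethering gives no reason to expect.

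Handling could also remove material. Low-speed clearing leaves free particles in suspension, and whole-cell lysis includes both surface-bound and internalized particles. Any stripping of tethered particles during harvest would lower the BST-2 total, so it would not explain the recovery of the missing Gag in those cells. Degradation of retained particles would likewise appear as a deficit unless extra synthesis offset it, and even then the statement about the accumulated amount would remain true.

Provided the three experiments agree reasonably closely, the conclusion is justified and the comparison can proceed as planned. At 24 hours, BST-2 shifts Gag from medium to cells, lowering the released share from 40% to 7% without appreciably reducing the total.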